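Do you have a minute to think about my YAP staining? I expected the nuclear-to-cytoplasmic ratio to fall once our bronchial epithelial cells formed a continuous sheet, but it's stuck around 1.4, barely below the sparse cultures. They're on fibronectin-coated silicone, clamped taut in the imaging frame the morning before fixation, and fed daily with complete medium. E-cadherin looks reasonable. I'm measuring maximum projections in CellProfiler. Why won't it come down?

My best bet is the mounting. Clamping the silicone taut stretches the attached sheet, and stretch can drive YAP back into the nuclei of contact-inhibited cells for hours. Mount the membrane before seeding, or fix first and clamp afterwards.

Three other causes are worth considering:

- The cells may be confluent but not crowded. YAP exclusion follows shrinking cell area and can lag junction formation, especially on stiff, fibronectin-coated surfaces. Seed twice as densely or wait another three to five days.
- Maximum projections can distort the ratio by counting cytoplasm above and below the nucleus as nuclear. Use a confocal plane through the nuclear middle, a slightly eroded mask and a narrow cytoplasmic ring, with background subtracted.
- Fresh serum or EGF promotes nuclear YAP. Fix about 24 hours after the last feed in every condition.

Reanalyse your existing stacks first, since that costs nothing. Then compare sister membranes clamped as usual or only after fixation, at your current density and four days later. A drop without clamping implicates stretch, while a drop only in older cultures points to crowding. Expect a ratio around 1 or below in a packed sheet.

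If everything stays high, withdraw serum or growth factors overnight and compare CTGF and CYR61 transcripts in dense and sparse cultures. If those fall while the ratio holds, check antibody specificity with a YAP knockdown.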